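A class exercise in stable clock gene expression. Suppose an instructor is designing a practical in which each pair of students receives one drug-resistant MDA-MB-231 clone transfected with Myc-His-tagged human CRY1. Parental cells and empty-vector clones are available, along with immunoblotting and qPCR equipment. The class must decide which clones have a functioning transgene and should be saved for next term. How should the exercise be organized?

Organize it around two questions: is the tagged protein present, and are its targets repressed? Students will be tempted to ask only whether there is more CRY1. Yet in this host, a stable line can contain less total CRY1 protein than the parent while its CRY1 mRNA is more than ten times higher and its targets are repressed. The cause has not been established. A marking scheme that demands extra protein would count such a line as a failure.

First, give each pair an empty-vector clone as well, so that the class covers several independent clones of each kind. A clone may have had low clock output from the start, and this design helps separate such variation from the effect of the transgene. Grow everything in the same format, since suspension culture can lower CRY1 by itself.

Second, load equal amounts of protein, include the parent, and probe for CRY1 and actin. The tagged protein migrates more slowly than the endogenous protein, whose band is expected to weaken. Record each band separately and calculate:

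Total CRY1 = (tagged signal + endogenous signal) / actin signal.

Third, measure the mRNA of DBP, a direct target, in replicate cultures. It should decrease in a working line.

Fourth, blot for PER1, PER2 and BMAL1. Expect the two PER proteins to decrease and BMAL1 to increase.

Finally, plot DBP against total CRY1 for the whole class. Reproducible repression without extra protein means that abundance should be dropped as a criterion. Repression confined to clones with extra protein means that abundance is a usable guide. If the controls scatter as widely as the transfectants, try pools or inducible expression next term.

When abundance is set aside, students should first try carrying forward every clone with a visible tagged band, and then save those that repress DBP most consistently.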